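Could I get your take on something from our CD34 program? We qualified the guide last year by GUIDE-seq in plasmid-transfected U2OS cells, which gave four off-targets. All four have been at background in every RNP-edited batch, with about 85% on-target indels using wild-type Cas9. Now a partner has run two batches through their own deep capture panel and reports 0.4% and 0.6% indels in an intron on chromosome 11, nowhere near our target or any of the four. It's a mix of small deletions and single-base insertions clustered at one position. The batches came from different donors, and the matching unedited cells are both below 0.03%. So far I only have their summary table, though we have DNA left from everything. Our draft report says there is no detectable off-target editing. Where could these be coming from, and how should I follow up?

This is most likely a real off-target that your GUIDE-seq missed. Mixed deletions and single-base insertions at one position, in two donors with clean matched controls, are what Cas9 cutting looks like. Plasmid generally causes more off-target editing than RNP, but that doesn't make U2OS a worst case at every site. GUIDE-seq can miss weak sites, and sites can rank differently in CD34 cells, possibly through differences in sequence, chromatin, repair and delivery. All four hits can therefore stay clean while another site is edited, and your batch testing only revisited those four.

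Less likely, both donors carry a variant that creates a PAM or improves the guide match. Another possibility is a contaminating guide, especially if the batches shared a lot. Mismapped on-target reads are worth excluding because they would also appear only in edited cells.

I'd follow up in this order:

- Ask for the coordinates, reads and unique molecule counts, and why the site was on their panel. Check mapping quality and that the flanks are unique to chromosome 11.
- Look for a guide match with an NGG, NAG or NGA PAM about 3 bp from the indels, allowing six mismatches and small bulges. Check the donor reads as well as the reference. This is the quickest way to separate the causes.
- Run independent amplicon sequencing on all retained batches and controls, ideally with UMIs, using 200 to 300 ng of DNA and about 100,000 reads each.
- Search the genome with a tool such as COSMID, starting with up to three mismatches in the 19 PAM-proximal bases. Expect dozens of sites. Deep-sequence them alongside your four in edited and control CD34 DNA, even if they were negative in U2OS.

If your guide is responsible, assess the gene, nearby splice or regulatory elements and any link to blood cancers. Test for translocations with the target, and for enrichment in any engrafted samples. Repeat discovery with CHANGE-seq on donor DNA, since prediction can miss sites too. High-fidelity Cas9 or less RNP is the first fix, with a new guide as the fallback. Then resequence the edited sites and check that on-target editing and viability hold up.

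Change the report now, and state your detection limit. You could write, "No editing was detected at four GUIDE-seq-nominated sites. Independent capture sequencing identified 0.4% and 0.6% indels at a chromosome 11 site in two batches, with confirmation pending. Predicted sites remain to be tested, and editing elsewhere has not been excluded."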